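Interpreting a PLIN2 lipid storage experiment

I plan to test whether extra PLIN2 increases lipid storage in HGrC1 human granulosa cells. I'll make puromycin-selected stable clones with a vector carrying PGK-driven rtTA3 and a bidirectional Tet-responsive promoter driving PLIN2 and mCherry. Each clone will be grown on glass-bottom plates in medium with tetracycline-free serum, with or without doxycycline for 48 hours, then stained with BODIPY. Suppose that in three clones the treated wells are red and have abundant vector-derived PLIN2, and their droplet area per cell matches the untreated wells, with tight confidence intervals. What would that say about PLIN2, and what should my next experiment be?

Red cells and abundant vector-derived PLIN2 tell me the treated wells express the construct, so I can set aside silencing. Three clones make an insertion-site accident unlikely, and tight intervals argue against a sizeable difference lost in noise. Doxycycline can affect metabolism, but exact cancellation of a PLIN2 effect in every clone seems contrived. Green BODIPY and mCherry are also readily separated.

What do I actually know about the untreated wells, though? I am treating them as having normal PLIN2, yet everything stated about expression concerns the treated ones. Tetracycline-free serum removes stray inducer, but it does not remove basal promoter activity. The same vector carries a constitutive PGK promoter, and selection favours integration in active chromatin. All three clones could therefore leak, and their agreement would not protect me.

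Is the vector the only thing in these cells that can drive that promoter? Normal granulosa cells do not divide indefinitely, so I should ask what was introduced to make this line. Logic can raise that question but cannot answer it. The experimental evidence, though limited, indicates that HGrC1 was made using Tet-Off and retains its transactivator, tTA, which keeps introduced Tet promoters running. Simply viewing the untreated wells in the red channel should give this away.

I therefore expect much more than a trickle of expression. tTA is active precisely when tetracyclines are absent, so my choice of serum favours it. With doxycycline, rtTA3 should take its place. Neither half of a clone is likely to have normal PLIN2, and I need cells without the transgene to supply that baseline.

The matching droplet areas leave PLIN2's effect untested, since the host probably drives it in both wells. I would next compare the PLIN2 clones, treated as constitutive expressers, with several mCherry-only clones selected the same way, all without doxycycline, and check their PLIN2 levels on a blot.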